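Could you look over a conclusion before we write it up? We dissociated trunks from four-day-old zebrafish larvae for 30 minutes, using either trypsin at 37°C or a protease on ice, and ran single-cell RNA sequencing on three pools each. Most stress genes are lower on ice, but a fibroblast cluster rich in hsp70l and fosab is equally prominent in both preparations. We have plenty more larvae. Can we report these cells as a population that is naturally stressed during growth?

Reporting them now could turn a response to digestion into a cell population. Cells on ice transcribe less, but they can still induce heat shock genes, along with genes specific to cold. Anything both protocols induce equally disappears from your comparison, so the cluster's origin is unresolved. Evidence on cold digestion is limited and does not establish the size of this bias. Measure it by marking the RNA made during preparation.

1. Repeat both digestions in replicate with 10 mM 4-thiouridine in the buffers for 30 minutes, protected from light. This high dose suits only short exposures.
2. Run unlabeled digestions to measure background conversions, and titrate the dose if labeling changes expression.
3. Label intact larvae of the same age for 30 minutes and homogenize their trunks immediately. This reveals normal turnover, although injecting the label can itself cause stress.
4. Alkylate extracted RNA from each condition with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Fix single cells in 80% methanol and add 10 mM iodoacetamide overnight at room temperature. Quench with DTT before making libraries.
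5. Count T-to-C conversions at base quality 20 or higher. Because variants mimic labeling, mask bulk positions with over 25% mismatches or fewer than ten reads.
6. Divide each gene's conversions by its total reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes. High labeling confined to digested samples indicates induction, while high labeling in intact larvae too may mean fast turnover.
7. Remove single-cell molecules with at least two conversions, rebuild the counts, and recluster with unchanged settings. Vary that threshold to check stability.

If the cluster merges with other fibroblasts and its markers are barely labeled in intact larvae, preparation probably created it. Persistence is less decisive, because labeling is incomplete and misses earlier stress, RNA degradation, and selective cell loss.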